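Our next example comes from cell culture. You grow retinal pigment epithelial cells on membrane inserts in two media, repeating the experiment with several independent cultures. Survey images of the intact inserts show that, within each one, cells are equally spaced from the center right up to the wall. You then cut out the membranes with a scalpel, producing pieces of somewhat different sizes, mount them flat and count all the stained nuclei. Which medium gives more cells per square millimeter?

Some of you will be uneasy about that scalpel, so let us ask when cutting matters. In a dissected retina, ganglion cells thin out toward the edge. Lose more edge from one specimen and its average goes up, simply because you have kept the crowded part. There you would line the specimens up on the optic disc and compare only the territory they all share.

But what did our survey images show? The spacing is the same all the way to the wall. Whatever you cut off had the same density as whatever you kept. Remove a tenth of the area and you remove a tenth of the cells, which leaves the ratio where it was. We can use each piece just as it comes.

First, have someone hide the medium labels, and check the image calibration. Second, draw around each piece, leaving out any folds or scalpel damage where nuclei cannot be read. Third, count the nuclei inside that same boundary, checking a few fields by eye to make sure that touching nuclei have been separated. Fourth, divide the count by the enclosed area in square millimeters.

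Fifth, average the replicate inserts for each medium within each independent culture. Your sample size is the number of cultures, however many thousands of nuclei you counted. Finally, plot those values and compare the media. If each culture was split between the two, use a paired analysis, and otherwise use an unpaired one. Give the difference with its confidence interval.

You would not compare the raw totals, of course, because a bigger piece holds more cells. But count divided by each piece's own area answers the question, and it uses all the readable membrane you have.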